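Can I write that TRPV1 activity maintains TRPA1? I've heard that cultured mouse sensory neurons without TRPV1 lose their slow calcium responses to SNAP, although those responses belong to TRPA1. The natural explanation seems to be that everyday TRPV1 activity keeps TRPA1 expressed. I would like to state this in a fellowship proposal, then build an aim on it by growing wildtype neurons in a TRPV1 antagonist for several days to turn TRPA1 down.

You can state the effect, but offer the explanation as a hypothesis. In unsensitized mouse dorsal root ganglion cultures, TRPV1 deletion leaves hardly any slow SNAP responses, whereas short-term inhibition leaves most of them. Mustard oil continues to excite many knockout cells.

Maintenance by ongoing activity is plausible but unproven. The same pattern could arise if a little calcium enters through incompletely blocked TRPV1 and primes TRPA1 on the spot. You therefore can't count on days of antagonist reproducing the knockout.

Findings also vary from lab to lab with the agonist used, so first establish the effect with SNAP in your hands. Record response size and the number of responders in wildtype cells, knockouts, and wildtype cells given 1 µM BCTC three minutes earlier. Verify that BCTC abolishes capsaicin responses, and that adding 100 µM AP-18 lowers the remaining SNAP signal to that of double knockouts.

Write "we will test whether ongoing TRPV1 activity maintains TRPA1," and make prolonged blockade an experiment within that aim, with nothing else depending on its outcome.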